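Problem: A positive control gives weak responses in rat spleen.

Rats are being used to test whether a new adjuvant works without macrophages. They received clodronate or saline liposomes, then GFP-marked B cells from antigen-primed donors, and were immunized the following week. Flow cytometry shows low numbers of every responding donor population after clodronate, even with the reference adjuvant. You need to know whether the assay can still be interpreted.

Most people first lengthen the rest before immunizing. However, clodronate can cause lasting loss of splenic B cells generally, pulling responder counts down even when priming works. Reanalyse each rat as 100 × donor subset events ÷ all B cell events, and present B cells per spleen as a separate result. A decline that only matches the pool does not demonstrate macrophage dependence. The evidence comes from mice and is mixed between labs, so verify the shrinkage in your rats. Keep counts if unimmunized recipients retain their donor numbers despite losing host cells.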